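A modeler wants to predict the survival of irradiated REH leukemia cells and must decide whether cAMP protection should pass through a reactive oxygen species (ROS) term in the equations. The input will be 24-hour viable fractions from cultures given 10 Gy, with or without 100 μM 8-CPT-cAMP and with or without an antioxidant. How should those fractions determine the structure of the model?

Begin with the two ways a cell can die. Let U be the fraction that survives a chemical treatment without irradiation, and let K be the fraction of those cells that radiation would kill. The irradiated viability is then I = U(1 − K), so

K = 1 − I/U.

A low I can therefore mean either a high K or a low U. To tell which, each treatment needs its own U, including the agonist and antioxidant together.

Protection is the proportion by which the agonist reduces K:

P = 1 − K(with agonist)/K(without agonist).

Calculate P once with antioxidant and once without. The model's structure depends on the difference.

It is tempting to assume that two individually harmless compounds leave U unchanged. For N-acetylcysteine (NAC) and 8-CPT-cAMP, that is false. With 10–30 mM NAC, the pair kills from a third to most REH cells in a day, so I drops as though protection had failed. Dividing by U does not rescue the inference, because K would then describe a culture already undergoing heavy apoptosis from another cause.

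The first requirement is thus a pair that leaves U intact, and 100 μM ascorbate provides it. Incubate 4 × 10⁵ cells/mL with ascorbate for one hour, add the agonist, and irradiate 45 minutes later. Obtain I and U by propidium iodide exclusion for vehicle, each compound and both.

The second requirement is that ROS actually fall, which is not established for ascorbate under this treatment. Read CellROX Green two hours after irradiation, with a 30-minute exposure to 25–50 μM hydrogen peroxide as a positive control.

If the signal does not fall, change scavenger before fitting anything. If it falls and P holds, model protection without the ROS term. If both fall, confirm with a second compatible scavenger and put the term in.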